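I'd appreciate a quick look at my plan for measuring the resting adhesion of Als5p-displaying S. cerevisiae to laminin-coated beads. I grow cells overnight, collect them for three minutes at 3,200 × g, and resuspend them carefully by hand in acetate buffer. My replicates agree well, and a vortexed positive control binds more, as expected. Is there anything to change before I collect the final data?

Yes, remove the centrifugation. That spin and resuspension can activate Als5p enough to raise binding roughly 1.7-fold, and partly activated cells still respond to vortexing, so your control cannot reveal it.

Grow the yeast in buffered medium, slowly pipette culture directly into assay tubes, and shake with beads for a fixed ten minutes or less. Report that value. The effect's generality is uncertain, so compare it with cells spun and resuspended in their own medium. Keep your acetate exchange only if this mock transfer matches the never-spun cells.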